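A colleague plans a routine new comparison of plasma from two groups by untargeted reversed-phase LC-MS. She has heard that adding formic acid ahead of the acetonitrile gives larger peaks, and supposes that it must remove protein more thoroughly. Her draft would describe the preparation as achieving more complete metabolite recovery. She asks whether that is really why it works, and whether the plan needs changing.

The effect she has heard about is real. With plasma at 1% formic acid before precipitation, average signal rises in both polarities, and reproducibility improves, mainly in positive mode.

Her explanation is wrong, though. The gain does not come from better protein removal. Nor does it come from a shift in adduct proportions or from the acidity of the final extract, and acidifying that extract only partly tightens replicates without raising signal.

The actual cause is unsettled. Acid may free hydrophobic metabolites from proteins, but it might instead alter what remains dissolved or reduce ion suppression. Since less suppression could enlarge a peak with no extra metabolite extracted, larger peaks cannot support her claim about recovery.

She does not need the mechanism to use the procedure. She should mix 5.6 µL of 10% aqueous formic acid into every 50 µL sample, blank and pooled control, allow equal contact time, and then precipitate with acetonitrile as usual. My recommendation is to keep the pretreatment and delete the claims about protein removal and recovery.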